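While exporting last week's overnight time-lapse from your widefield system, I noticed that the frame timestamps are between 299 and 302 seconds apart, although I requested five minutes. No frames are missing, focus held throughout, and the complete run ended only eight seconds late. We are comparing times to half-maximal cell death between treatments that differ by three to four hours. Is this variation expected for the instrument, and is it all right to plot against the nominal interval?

Yes, that variation is normal for a software-timed widefield acquisition, and plotting against the nominal five-minute interval is fine. Stage movement, autofocus, filter changes and file writing commonly shift individual frames by a second or two.

Your run finished only eight seconds late, which is less than 0.1% of the three to four hours separating your treatments. It is also far smaller than the five-minute sampling interval, so it will have no meaningful effect on your times to half-maximal death. With every frame present and focus stable, there is nothing to correct or repeat.

For the plot:

- Calculate elapsed time as five minutes multiplied by the frame index, counting the first frame as zero.
- Add the delay between dosing and the first frame if you want the axis to show time since treatment.
- Estimate each half-maximal time by interpolating between the neighbouring frames or fitting a sigmoid, using the same method for every treatment.

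In your methods, "images were acquired every five minutes" is accurate, and you can use the same acquisition settings for the next run.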